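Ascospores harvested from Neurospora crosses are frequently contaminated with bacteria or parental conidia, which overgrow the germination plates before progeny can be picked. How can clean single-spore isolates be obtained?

Heat shock is the main remedy, since it kills conidia while activating the ascospores.

1. Collect shot spores from the lid or tube wall, avoiding the mycelium, and let them ripen moist for a week at 25 °C.
2. Suspend them in sterile water and heat in a 60 °C water bath for 30 to 45 minutes. Immerse the tube well, because dry conidia above the liquid can survive.
3. Spread thinly on 4% agar medium containing about 50 µg/mL chloramphenicol.
4. Pick isolated germlings to individual slants after four to eight hours, before hyphae overlap.

If contamination persists, treat spores with 0.1% sodium hypochlorite for a few minutes and rinse before heating, checking germination on a sample. Alternatively, pick single ungerminated spores to slants and heat those for 30 minutes.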